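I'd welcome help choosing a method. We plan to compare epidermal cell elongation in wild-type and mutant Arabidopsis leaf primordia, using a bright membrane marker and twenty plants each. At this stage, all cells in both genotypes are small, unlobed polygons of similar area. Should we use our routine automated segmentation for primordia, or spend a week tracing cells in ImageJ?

Automation reports only what it manages to outline, so I first ask whether it would exclude a distinctive class of cells. Losing one end of a distribution can make different populations look alike. In older epidermis, tools such as PaCeQuant can bring a more-lobed mutant deceptively close to wild type, probably because large, deeply lobed cells escape detection.

That bias needs large or lobed cells to act on. Your primordia contain neither, in either genotype, so a week of tracing would have no such population to recover.

Use your routine automated segmentation, with the same settings for both genotypes. Calculate each cell's length-to-width ratio, summarise by plant, and compare the two sets of twenty plants. Report the difference and its confidence interval for this stage of development.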